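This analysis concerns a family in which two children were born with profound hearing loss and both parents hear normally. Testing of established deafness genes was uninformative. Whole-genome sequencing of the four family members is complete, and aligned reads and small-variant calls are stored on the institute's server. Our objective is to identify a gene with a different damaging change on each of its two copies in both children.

The usual starting query requires one father-only and one mother-only variant, but a single undetected parental allele makes it discard the causal gene. We will instead enumerate, genome-wide, genes where both children share at least two rare heterozygous coding or splice-region variants. Parental calls will serve afterward for phasing and ordering. A variant attributed to neither parent will remain eligible pending review of the parents' alignments, particularly in repetitive sequence. Alternate reads resembling the children's will count toward inheritance, and inadequate depth will be recorded as unresolved. Retained pairs will undergo Sanger segregation testing.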